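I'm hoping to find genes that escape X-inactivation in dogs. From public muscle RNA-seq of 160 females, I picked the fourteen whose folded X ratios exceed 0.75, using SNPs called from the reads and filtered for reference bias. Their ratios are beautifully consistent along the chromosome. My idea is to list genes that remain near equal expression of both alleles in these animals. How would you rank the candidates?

A ranking made now could label ordinary genes as escapees, because some of those fourteen dogs may not be skewed. Public samples sometimes carry imbalance across autosomes as well, despite bias filtering, and choosing high X ratios can enrich for them. Consistency offers no protection.

Put each dog's two autosomes nearest the X in size through exactly your X pipeline, starting from variant calling. Remove the dog if even one folded estimate reaches 0.60. That is an empirical line, so confirm that your wider collection mostly sits beneath it. Rank genes using only the dogs that pass.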